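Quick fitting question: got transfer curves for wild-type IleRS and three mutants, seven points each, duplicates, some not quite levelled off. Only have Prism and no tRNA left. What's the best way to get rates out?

Assuming these are single-turnover time courses, fit each to a single exponential and compare the rate constants. Seven points in duplicate is usually enough, even if a curve hasn't quite levelled off.

1. Enter the duplicates as side-by-side replicates in an XY table, without averaging. Subtract background and express product as a fraction of the limiting reactant. Don't normalise to the last point, which makes unfinished curves look complete.
2. Choose nonlinear regression and "One-phase association", with no weighting. Fix Y0 at zero if your blanks support it. K is your observed rate constant.
3. Let Plateau float at first, and ask for asymmetrical (profile likelihood) 95% confidence intervals. Curves reaching about 80 to 90% of their fitted plateau usually give a usable K.
4. If an unfinished curve gives a very wide interval, fit all four enzymes together, sharing Plateau on the Constrain tab and keeping K separate. This assumes a common endpoint, which is reasonable if you used the same tRNA batch and concentrations and the finished curves agree.
5. Test that assumption by fixing the plateau 10% higher and lower. If K moves little compared with the difference from wild type, your conclusion holds.
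6. Check the residuals for trends, but don't add a second exponential, since seven points won't support it.

If a mutant is still nearly linear, divide its initial slope by the expected plateau and call the result an estimate. If a curve is already about 90% complete at the first point, report a lower limit of 2.3 divided by that time. If these were actually multiple-turnover reactions, use the early linear slope divided by enzyme concentration instead.

Report K, its interval and the fold change from wild type, saying which plateaus were constrained. Duplicates from one run don't capture day-to-day variation, so be cautious about differences under twofold.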